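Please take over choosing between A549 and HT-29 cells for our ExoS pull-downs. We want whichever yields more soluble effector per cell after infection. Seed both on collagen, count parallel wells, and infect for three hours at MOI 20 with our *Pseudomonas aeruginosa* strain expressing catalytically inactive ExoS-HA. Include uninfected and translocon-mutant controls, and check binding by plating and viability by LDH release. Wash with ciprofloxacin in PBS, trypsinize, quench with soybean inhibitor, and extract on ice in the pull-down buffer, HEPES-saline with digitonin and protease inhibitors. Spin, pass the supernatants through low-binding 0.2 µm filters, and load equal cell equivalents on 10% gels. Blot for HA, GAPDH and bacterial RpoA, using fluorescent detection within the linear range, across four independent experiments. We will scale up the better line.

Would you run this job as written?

The comparison depends on whether HA in the final filtrate represents effector delivered into host cells. The most misleading outcome would be a line that wins because it retains more bacteria, whose own ExoS then enters the extract. However, digitonin acts mainly on cholesterol-containing membranes and should leave Pseudomonas largely intact, while ciprofloxacin does not directly attack the cell wall. Spinning and filtering remove whole bacteria, and RpoA would reveal appreciable lysis.

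Secreted ExoS stuck to cell surfaces or collagen would escape the RpoA check, and calcium-free washing could encourage some secretion. Washing and trypsin should remove most of this exposed protein, though, and the translocon mutant, which secretes but cannot inject, would show what remains. Trypsin could itself destroy delivered effector if it survived into the extract, but soybean inhibitor, further protease inhibitors and cold extraction make that unlikely. Entry of trypsin into damaged cells is also a limited concern, since inactive ExoS reduces toxicity and LDH release would flag substantial injury during infection.

A subtler possibility is that the lines release different fractions of their effector. ExoS associates with host membranes, and digitonin extraction may vary with cholesterol content or the tendency of HT-29 cells to clump. That could distort a comparison of total translocation. Here, however, the goal is soluble effector in the pull-down buffer, so material left in the pellet is properly excluded. Likewise, differences in bacterial binding are a legitimate part of the yield.

Normalization could mislead if GAPDH were assumed to be equally abundant in both lines. Loading by counted cell equivalents avoids that assumption, leaving GAPDH as a check on extraction within each line. Linear fluorescent detection then allows a fair comparison of the HA bands.

The job should go ahead as written. The risk of choosing the wrong line appears low, and confidence is fairly high because the assay measures the same soluble material that the scaled-up pull-downs will use.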